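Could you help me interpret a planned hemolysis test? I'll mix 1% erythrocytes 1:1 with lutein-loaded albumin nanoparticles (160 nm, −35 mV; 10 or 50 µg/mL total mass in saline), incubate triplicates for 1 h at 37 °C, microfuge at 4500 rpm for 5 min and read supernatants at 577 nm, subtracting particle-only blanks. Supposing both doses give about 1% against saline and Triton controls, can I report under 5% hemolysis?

Let's follow the hemoglobin and see what could hide it. After mixing we have 0.5% cells, or roughly 1.6 mg/mL hemoglobin, so 5% lysis would release about 80 µg/mL.

Could the particles bind it and drag it into the pellet? To make 5% look like 1%, they would have to remove about 65 µg/mL, and we have at most 50 µg/mL of particles. They would need to capture more than their own weight and then sediment, yet 160 nm albumin particles mostly stay suspended in such a gentle spin. Even if saline caused some clumping, that capacity is implausible.

Next we ask whether the particles distort the reading. Lutein absorbs mainly around 450 nm and very little at 577 nm, and our blanks cover the slight scattering. If some particles left with the cells, we would oversubtract, but by only a fraction of an already small blank. The saline control covers handling damage, while Triton at usual concentrations releases hemoglobin with little effect on its absorbance.

So yes, we can report under 5% hemolysis, about 1% at both doses after 1 h at 37 °C in saline. We should just state whether 10 and 50 µg/mL are the concentrations before or after mixing.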